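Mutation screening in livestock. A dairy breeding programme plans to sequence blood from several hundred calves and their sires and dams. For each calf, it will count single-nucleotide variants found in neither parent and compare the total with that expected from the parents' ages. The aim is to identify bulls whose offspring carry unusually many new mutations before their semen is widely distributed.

A parent's blood does not always retain the alleles that parent transmitted. In human rare disease trios, regional allele loss in blood makes inherited variants look new, yielding hundreds of false calls despite standard filtering. Check cattle too, without assuming the same frequency.

Plot each outlying calf's calls by position. Within clusters, look for a reduced heterozygous-to-homozygous ratio and low-level alternate reads in one parent. Where clustering and loss coincide, the calls are probably inherited. Exclude those trios and any of poor quality, refit the parental-age model, and investigate only the sires of calves that then stand out.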